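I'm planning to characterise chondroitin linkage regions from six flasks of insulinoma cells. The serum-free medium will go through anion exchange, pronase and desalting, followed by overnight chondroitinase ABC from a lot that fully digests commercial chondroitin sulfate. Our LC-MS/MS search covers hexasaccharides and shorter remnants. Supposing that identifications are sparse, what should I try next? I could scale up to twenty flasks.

A bad enzyme lot is the obvious suspect, but yours digests the commercial material. That test uses a clean substrate, though, whereas your experiment uses a concentrate. Substances travelling with a sample can disturb a reaction that works perfectly on a standard. In some antibody assays of vaccine potency, the preservative follows the vaccine onto the plate and lowers the signal, possibly by damaging the assay's proteins, while a preservative-free standard escapes.

Your passengers are nucleic acids, which anion exchange concentrates even from serum-free medium. They can inhibit chondroitinase enough that an overnight digest leaves mostly octasaccharides, which your search would ignore. More flasks would supply more inhibitor along with more chains.

First, search the same files again, adding 993.2809 + 379.1115n + 79.9568s Da to serine, where n is zero to four extra disaccharides and s counts sulfates. Then split a desalted preparation and give half of it benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Heat and ultrafilter both halves before adding chondroitinase. If the treated half shifts towards hexasaccharides, put the nuclease ahead of the lyase in every preparation.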